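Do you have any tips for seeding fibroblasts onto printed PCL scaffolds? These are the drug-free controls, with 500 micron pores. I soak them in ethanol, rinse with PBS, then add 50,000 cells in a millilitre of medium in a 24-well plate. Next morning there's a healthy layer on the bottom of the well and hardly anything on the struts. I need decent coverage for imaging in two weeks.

Your cells are probably falling through before they can attach. PCL is hydrophobic, the pores are large, and a millilitre carries most cells straight to the plate. Seeding in a small drop should help most.

1. Improve wetting with 1 M NaOH for about an hour at room temperature, then rinse to neutral, disinfect in ethanol and wash three times with PBS.
2. Soak overnight in medium with 10% serum to deposit attachment proteins.
3. Wick off excess liquid and transfer to a low-attachment or agarose-coated plate.
4. Apply 100,000 cells in 20 to 50 µL, using only what the scaffold holds. Find that volume on a spare.
5. Incubate for two to three hours, with PBS in neighbouring wells to limit drying. Flip halfway, reapplying any escaped suspension.
6. Gently add 1 mL of medium down the wall. Move to fresh wells next day and feed every two to three days.

Check a spare on day one with calcein AM or phalloidin and DAPI, because cells on struts are easily missed in brightfield. If attachment remains poor, coat with fibronectin at 10 µg/mL. Expect covered struts by two weeks, although the pores may stay open.

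Your drug-loaded scaffolds will need matching treatment, so if etching and soaking would leach drug, use just a brief protein coating for both groups.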